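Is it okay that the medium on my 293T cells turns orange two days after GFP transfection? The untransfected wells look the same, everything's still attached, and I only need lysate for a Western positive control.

Yes, that's fine. 293T cells grow quickly and produce plenty of lactate, which turns the phenol red orange after a couple of days. Your untransfected wells look the same and the cells are attached, so this is ordinary growth. Two days is also a good time to harvest GFP, so check for green cells if you have a microscope handy and lyse today. If you need to wait until tomorrow, replace the medium.

Rinse gently with cold PBS, pipetting against the wall because 293T cells lift easily. For a six-well plate, add about 150 to 200 µl of RIPA with protease inhibitors per well, leave on ice for 15 to 20 minutes, and spin at top speed for 10 minutes at 4 °C. Heat the supernatant in sample buffer at 95 °C for five minutes.

GFP runs at about 27 kDa and expresses very strongly in these cells, so start with 2 to 5 µg of total protein to avoid swamping neighboring lanes. Freeze the rest in small aliquots and you'll have a positive control for many blots.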